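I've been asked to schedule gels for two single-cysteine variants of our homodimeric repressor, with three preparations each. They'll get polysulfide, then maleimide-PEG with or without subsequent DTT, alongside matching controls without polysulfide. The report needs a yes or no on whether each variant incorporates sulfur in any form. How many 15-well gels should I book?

My readout involves a reaction, so it may reshape what it detects. Indeed, a fully crosslinked variant can come out as reversibly PEGylated monomer, probably because labeling splits a sulfur bridge. Naming the original species would take an unlabeled aliquot.

But that conversion misleads only if I need to distinguish bridge from persulfide. Both contain added sulfur, and both count as yes in this report.

The usual layout will do. Four lanes for each of six preparations makes 24, so I'll book two non-reducing gels, with room for markers. I'll load without boiling and record a polysulfide-dependent, DTT-reversible shift as support for sulfur incorporation.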